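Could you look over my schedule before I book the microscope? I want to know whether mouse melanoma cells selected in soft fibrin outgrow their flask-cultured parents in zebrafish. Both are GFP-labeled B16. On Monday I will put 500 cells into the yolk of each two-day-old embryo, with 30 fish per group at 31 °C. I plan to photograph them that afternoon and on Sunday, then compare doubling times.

Book the microscope for every day. By Thursday, the parental grafts could be approaching double their initial size and the selected grafts about two and a half times theirs. Both could crash by Friday, at 6 days post-fertilization. A doubling time calculated on Sunday would blend expansion with loss.

1. Add a perivitelline group for each population in a trial run. Experience varies among laboratories, and your cells might never expand in yolk despite thriving elsewhere.
2. Score each fish by multiplying tumor area by mean GFP intensity and adding up all sites. Calibrate this against known cell numbers.
3. If the trial shows a maximum, commit to that day for the main comparison. Divide its score by Monday's for net growth, and divide Sunday's score by it for persistence. Without a maximum, divide Sunday's by Monday's.
4. If the grafts crash, test a tolerated dexamethasone dose against vehicle. Rescue would point toward host rejection without identifying the cells responsible.
5. Tally distant foci too, since survivors can keep spreading.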